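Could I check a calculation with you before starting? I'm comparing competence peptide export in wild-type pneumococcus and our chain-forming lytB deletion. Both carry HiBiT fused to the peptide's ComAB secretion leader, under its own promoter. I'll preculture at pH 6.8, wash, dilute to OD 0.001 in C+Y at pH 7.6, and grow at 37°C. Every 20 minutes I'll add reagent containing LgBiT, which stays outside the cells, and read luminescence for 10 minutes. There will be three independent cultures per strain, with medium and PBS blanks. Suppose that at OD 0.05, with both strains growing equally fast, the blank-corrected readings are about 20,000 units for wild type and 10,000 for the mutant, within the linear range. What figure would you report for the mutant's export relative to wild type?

HiBiT gives light only when it joins LgBiT, and since LgBiT stays outside, you are measuring tag that has left the cells. Within the linear range, half the light means half as much accessible tag. You are also comparing at the same OD and growth rate, so the cultures have had about the same biomass and time in which to release it.

Tag could get out through lysis as well as through ComAB, so I'd ask whether that could account for the gap. At OD 0.05 these cultures are in early exponential growth, well before stationary-phase autolysis, and LytB mainly separates daughter cells, while LytA is the major autolysin. Competence can cause some killing of siblings, but competent cells protect themselves, and the equal growth rates give no hint of a large loss in one strain. As a rough illustration, if an extra 1% of wild-type cells burst, the culture's intracellular pool would have to be worth a million units to supply the 10,000-unit difference. That is a hundred times the mutant's entire external signal, which is implausible for a small peptide being actively exported. I wouldn't adjust the figure for lysis.

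The calculation is therefore 10,000 divided by 20,000, or 0.5. I'd report the mutant's export as about 50% of wild type at OD 0.05, a twofold reduction, with the uncertainty calculated from your three independent cultures per strain.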